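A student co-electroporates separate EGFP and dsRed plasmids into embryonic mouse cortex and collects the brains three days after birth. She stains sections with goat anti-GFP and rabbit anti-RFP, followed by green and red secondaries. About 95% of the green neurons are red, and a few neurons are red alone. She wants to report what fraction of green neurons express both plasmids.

Certain rabbit anti-RFP antibodies recognize EGFP as well as dsRed, so a neuron containing only EGFP can stain in both colors.

**1. Do her images establish co-expression?**

They do not. Efficient joint delivery and a strongly cross-reacting antibody both predict that nearly all green neurons will be red. Both also allow red-only neurons, which show merely that dsRed does not generate green signal. Her antibody may well be specific, since the problem is known from a qualitative observation of one antibody in cultured cells, and its frequency and strength in sections are uncertain. She has to check it under her own conditions.

**2. What should she do before reporting a number?**

The decisive sample is cortex given EGFP alone. She should fix, stain and image it, together with dsRed-only cortex, exactly as before, including both primaries and both secondaries. She should then measure red across the full range of green brightness.

If EGFP-only neurons are red, she should leave out the anti-RFP primary. Red that vanishes implicates that antibody. Red that remains suggests secondary binding, bleed-through or autofluorescence.

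A cross-reacting antibody should be replaced and the controls repeated. Alternatively, she can image native dsRed in spare sections without anti-RFP, at the cost of missing faint cells. To view antibody and native signals separately in one neuron, she needs a far-red secondary, because her red one overlaps dsRed.

Finally, she should recount with thresholds that leave EGFP-only controls red-negative and still detect dsRed-only controls.

**3. Suppose 75% of EGFP-only neurons scored red. What would her count mean?**

With true co-expression p and false-positive fraction c, the observed overlap is f = p + (1 − p)c. Thus p = (f − c)/(1 − c) = (0.95 − 0.75)/0.25, or 80%. This requires similar EGFP levels in both samples and complete dsRed detection. As c approaches one, small counting errors overwhelm the estimate and she must restain.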